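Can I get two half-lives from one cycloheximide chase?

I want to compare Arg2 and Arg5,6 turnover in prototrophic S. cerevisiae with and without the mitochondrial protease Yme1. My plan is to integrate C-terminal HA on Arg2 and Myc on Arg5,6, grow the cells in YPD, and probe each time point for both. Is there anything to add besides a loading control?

I would chase the HA and Myc strains separately, since neither half-life requires both tags in one cell.

C-terminal tags on this very pair cause arginine auxotrophy in one prototrophic background, and possibly others, although either tag alone leaves plate growth normal. YPD hides the defect, so you could report turnover in an auxotroph as the wild-type rate.

If you do combine them, take two independent, verified double-tagged isolates, the untagged strain and both single-tagged strains. Wash them, adjust to OD600 0.5, and spot 3 μL of tenfold dilutions on minimal agar with and without 1 mM arginine. Both isolates must match the controls. If either is weaker without arginine, shelve the pair.

You would need that whole panel for both YME1 and yme1Δ, because genotype can change the answer. In sam5Δ cells, for instance, your pair grows unsupplemented, whereas tagged Arg7 with tagged Arg5,6 does not.

Combining the tags only saves you some flasks and lanes, so run parallel single-tagged chases in each genotype.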